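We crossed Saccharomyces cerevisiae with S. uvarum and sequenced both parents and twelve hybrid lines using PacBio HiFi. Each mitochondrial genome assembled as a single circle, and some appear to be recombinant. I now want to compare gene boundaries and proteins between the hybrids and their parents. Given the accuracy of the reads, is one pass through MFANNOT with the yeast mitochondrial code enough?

Even a perfect assembly will get misplaced starts that way. Code 3 makes AUA eligible as a start in MFANNOT, although yeast mitochondria are not known to initiate there. Because AUA abounds in their intergenic DNA, a hybrid that has merely exchanged an upstream flank could seem to encode a longer protein.

Process parents and hybrids alike. First, call the genes using `-g 4`, which still reads UGA as tryptophan and so will not cut them short. Second, build each coding sequence from those exon positions and translate it with code 3, the true code of both parents. Replace MFANNOT's proteins with these, because its code 4 output misassigns CUN and AUA, and update the table number in your files.

Third, align each protein with the parental versions and a curated homolog, making sure its gene begins at AUG. An AUA-led overhang before the conserved methionine suggests an annotation artifact. Finally, review intron boundaries, truncations and readthroughs by hand before attributing any difference to recombination, as the code change leaves those problems untouched.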